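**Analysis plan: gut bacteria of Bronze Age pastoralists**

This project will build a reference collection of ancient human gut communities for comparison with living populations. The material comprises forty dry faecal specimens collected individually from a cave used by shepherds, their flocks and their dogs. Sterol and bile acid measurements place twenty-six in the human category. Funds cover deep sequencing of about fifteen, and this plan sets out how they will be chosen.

Ancient faeces can carry a clear human lipid profile while their host DNA is mostly dog. Selection on lipids alone could therefore put canine communities into a human reference collection. All twenty-six candidates will undergo host screening before deep sequencing, whatever their appearance.

**Extraction.** Approximately 0.25 g of interior material will receive 15 minutes of bead beating and overnight proteinase K digestion at 35°C. Inhibitors will be removed by centrifugation in binding buffer at 4°C for 6–24 hours, until the liquid clears, followed by silica purification. Blanks, adjacent sediment and securely attributed coprolites will be processed identically.

**Screening.** Each library will be shotgun sequenced to around 2–4 million reads. Unique reads at least 24 bases long will be classified by lowest common ancestor using a broad database that covers humans, dogs and livestock.

**Comparison.** We will publish the dog count D, the human count H and the fraction D/(D+H). Because no decision threshold has been validated, each fraction will be interpreted alongside the controls and the number of reads behind it.

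**Authentication.** Fragment length and terminal C-to-T damage will be assessed separately for each candidate host. We will consider later contamination and consumption of dog meat. Bacterial composition will serve only as supporting evidence, since it is also our outcome.

**Selection.** Specimens will qualify when authenticated DNA and lipids both indicate a person. Those dominated by dog DNA will be recorded as conflicting, labelled possibly canine and withheld from the human collection, even if fewer than fifteen remain. Those lacking usable DNA will be catalogued as "human-like lipid profile, producer unconfirmed."

**Uncertainty.** Little is known about the frequency or cause of such disagreement, and it does not by itself disprove the lipid assignment. We will report how often it occurs in this cave.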